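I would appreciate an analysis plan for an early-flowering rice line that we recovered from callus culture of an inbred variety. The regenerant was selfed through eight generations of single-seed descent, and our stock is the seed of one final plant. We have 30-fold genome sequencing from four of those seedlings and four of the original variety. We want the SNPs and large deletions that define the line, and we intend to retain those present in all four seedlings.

Your filter suits this material. Requiring agreement is risky when plantlets are multiplied vegetatively from culture, because they can inherit different cell lineages with different deletions. Your line has passed through eight generations of single-seed descent. Each generation began from one zygote, which ended any chimerism from the callus, and selfing has fixed or removed nearly all the original variants. The changes that define the line should therefore be in every seedling.

1. Align all eight samples to the same reference and call small variants jointly, applying your normal quality and depth filters.

2. Keep sites where all four derived seedlings are homozygous for an allele absent from the original variety.

3. Call deletions using read depth, split reads and discordant pairs. Retain those shared by all four seedlings and absent from the controls. Fixed deletions should have almost no uniquely mapped coverage.

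4. Confirm the variants you intend to use by PCR and Sanger sequencing in fresh seedlings.

To connect a variant with early flowering, cross the line to the original variety and test for cosegregation in the F2.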